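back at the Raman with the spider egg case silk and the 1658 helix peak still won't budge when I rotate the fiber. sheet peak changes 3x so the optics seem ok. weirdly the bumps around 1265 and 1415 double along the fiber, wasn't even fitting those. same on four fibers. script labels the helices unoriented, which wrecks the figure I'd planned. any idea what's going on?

Your helices are probably aligned. The 1265 and 1415 bands both have helical contributions, and doubling on four fibers argues against random orientation. There are three main possibilities:

1. Most likely, two helix types cancel at 1658. When aligned with the fiber, α-helices give stronger amide I along it and 3₁ helices across it, so a mixture can look flat. Amide III cancels at a different composition, so 1265 can stay polarized. Treat the mixture as tentative, since 3₁ helices are typically glycine-rich and egg case silk is often relatively low in glycine. Solid-state ¹³C NMR could support having both types.

2. Amide I misses the alignment because its tensors tilt near 55° to the fiber, or because disordered protein masks the helices. Include a coil component near 1640, which should stay flat.

3. The bumps come partly from the sheets, which have bands nearby.

Start by refitting your existing spectra jointly over 1150 to 1750 cm⁻¹, with shared positions and widths and relative intensities preserved. Include 1265, 1415 and their neighbors, especially the sheet amide III near 1230 and the mixed helix and sheet band at 1241. If 1265 and 1415 stay polarized as you vary neighboring widths, report oriented helices, probably of both types, though these spectra can't separate proportions from degree of alignment. While you're there, collect 45° and crossed-analyzer spectra, which can reveal order that two directions miss.

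Have the script report "consistent with random" only when all helical bands are flat with small uncertainties, and plot ratios for 1658, 1265, 1415 and the sheet peak across your four fibers. That figure holds even if the helix assignment stays open.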